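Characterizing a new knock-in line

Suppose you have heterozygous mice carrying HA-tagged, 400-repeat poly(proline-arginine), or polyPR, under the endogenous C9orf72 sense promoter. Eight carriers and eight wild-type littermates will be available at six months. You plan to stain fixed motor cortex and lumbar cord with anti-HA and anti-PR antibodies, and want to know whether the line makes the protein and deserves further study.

Reserve unfixed tissue before staining. Mice of this design can express polyPR and later lose motor neurons while both stains stay blank. Whether antibodies miss its native shape or the protein is too scarce or diffuse remains unsettled.

Sonicate the tissue in RIPA buffer with 2% SDS and inhibitors, spin, and test the supernatant by sandwich immunoassay, using anti-PR antibody PR32B3 for capture and detection. Include wild-type lysate for background and poly(glycine-arginine) lysate for specificity. If only the lysate is positive, report polyPR as expressed with unknown localization and keep the line.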